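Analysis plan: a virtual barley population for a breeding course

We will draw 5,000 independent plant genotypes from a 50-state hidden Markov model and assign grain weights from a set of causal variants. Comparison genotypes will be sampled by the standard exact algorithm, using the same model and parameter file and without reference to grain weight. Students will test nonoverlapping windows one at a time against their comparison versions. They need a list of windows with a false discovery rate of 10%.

Use the hidden Markov knockoffs as planned, and apply the usual filter at 0.10. With real genomes, such knockoffs can exceed the target under marginal tests, for common and rare variants alike, probably because the fitted model misses some correlation with causal sites. Here the model that supplies the knockoffs also generated the plants, so there is no mismatch, and null windows compete fairly with their copies. Score both identically and report the 10% as a bound on the expected false fraction. Switching to sequential regression knockoffs is unnecessary.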